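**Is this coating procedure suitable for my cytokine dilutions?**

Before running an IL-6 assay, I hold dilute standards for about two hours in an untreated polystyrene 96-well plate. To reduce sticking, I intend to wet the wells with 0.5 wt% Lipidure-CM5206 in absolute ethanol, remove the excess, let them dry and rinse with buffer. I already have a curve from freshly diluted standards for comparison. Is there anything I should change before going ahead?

**Best answer**

Go ahead with ethanol. The solvent becomes a concern on PDMS, where this polymer can give little protection unless applied from a chloroform-rich mixture, probably because the rubber must swell to hold it. Your wells are polystyrene, for which coating from ethanol is the normal procedure, and chloroform would attack the plate. Cover the whole area that the samples will touch, drain, dry thoroughly and rinse as planned. Then compare standards held for two hours with fresh ones as your routine recovery check.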